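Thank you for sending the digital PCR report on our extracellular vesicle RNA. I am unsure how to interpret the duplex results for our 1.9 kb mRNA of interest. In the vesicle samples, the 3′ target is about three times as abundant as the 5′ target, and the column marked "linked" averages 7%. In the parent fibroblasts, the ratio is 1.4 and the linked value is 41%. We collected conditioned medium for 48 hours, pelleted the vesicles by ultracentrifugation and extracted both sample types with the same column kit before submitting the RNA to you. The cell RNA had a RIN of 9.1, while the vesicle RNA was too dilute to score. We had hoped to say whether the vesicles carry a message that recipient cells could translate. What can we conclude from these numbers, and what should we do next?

These numbers suggest that the mRNA in your vesicle preparation is mostly fragmented, with an excess of 3′ pieces. A small intact fraction is possible, but the data do not establish translation.

The linked value estimates how often both targets lie on one molecule. Even your good cellular RNA gives only 41%, probably reflecting incomplete reverse transcription, so 7% is not a literal percentage of full-length message. Low input could also depress it. The missing RIN is unremarkable for vesicles.

I would proceed in this order:

- Dilute the cell RNA to matching target copies before reverse transcription and rerun both, with no-RT controls. If it stays near 41%, low input is not the explanation. Merge wells to confirm that vesicle double positives exceed chance.
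- Include a synthetic 1.9 kb transcript of known integrity, since one-step and two-step RT-ddPCR can both undercount linkage and results vary between labs. If it reads low, compare one-step with cDNA made using SuperScript IV and one gene-specific 3′ primer. Avoid random hexamers, which split transcripts into separate cDNAs.
- Treat fresh vesicles with proteinase K, inhibit it, then add RNase, with and without detergent. Enclosed RNA should survive only without detergent. Include unconditioned medium, and try size exclusion if most signal is unprotected.
- Use oligo(dT)-primed RT-PCR across the whole coding region, then sequence the product.

If protected, intact message is present, test for new protein in recipients lacking the gene, using a translation inhibitor to distinguish delivered protein. For now, you can report 3′ enrichment and reduced linkage relative to the parent cells.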